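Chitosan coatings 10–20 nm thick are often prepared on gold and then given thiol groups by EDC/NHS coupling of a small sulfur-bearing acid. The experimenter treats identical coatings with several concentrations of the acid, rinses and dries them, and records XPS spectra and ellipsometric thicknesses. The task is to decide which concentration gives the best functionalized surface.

The sulfur in these spectra can come from reagent coupled to chitosan or from reagent bound to gold. The coating is merely adsorbed, and excess thiol apparently displaces it, so the most sulfur-rich sample may be the most damaged.

Judge integrity first. Include buffer-only and EDC/NHS-only controls, and keep each complete mixture near pH 6.5, since acid dissolves chitosan. Reject coatings thinner than the buffer control, especially if Au 4f has risen above the few tenths of an atomic percent typical of intact films. Also reject any showing gold thiolate near 162 eV. A missing thiolate peak does not clear a sample, because thinning and rising gold come earlier.

For the survivors, multiply total sulfur by the fraction of S 2p area near 164 eV, which represents thiol and disulfide. Choose the lowest concentration at which this product levels off, and confirm that film and thiol survive a soak under working conditions.

Displacement is inferred from limited evidence, so locate the onset of damage with your own concentration series.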